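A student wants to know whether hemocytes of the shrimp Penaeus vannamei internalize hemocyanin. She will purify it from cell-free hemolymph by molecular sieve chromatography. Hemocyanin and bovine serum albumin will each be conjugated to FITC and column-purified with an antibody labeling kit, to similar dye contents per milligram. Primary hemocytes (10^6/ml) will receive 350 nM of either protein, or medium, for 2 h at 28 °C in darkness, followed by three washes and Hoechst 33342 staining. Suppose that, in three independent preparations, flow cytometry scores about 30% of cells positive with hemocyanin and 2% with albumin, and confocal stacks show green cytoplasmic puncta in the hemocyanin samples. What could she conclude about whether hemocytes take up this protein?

Let's ask what else could make these cells green. We might worry that FITC itself drives uptake, or that leftover free dye stains the cells. But albumin carries the same dye at a similar density and went through the same cleanup, and it gives only 2% positive cells. For the dye to explain 30%, it would have to behave very differently on hemocyanin, or survive purification far better in that sample. Neither is likely with ordinary kit labeling, and discrete puncta fit vesicular uptake better than general staining by free dye.

Now we should check what 350 nM means. A hemocyanin subunit is roughly 75 kDa, close to albumin's 66 kDa, so on a subunit basis we offer nearly equal mass and dye. If she calculates it for the roughly 450 kDa hexamer, we offer about seven times more of both. That could widen the gap considerably, because percent positive depends on a brightness threshold. It would weaken a claim that cells prefer hemocyanin, and an equal-mass albumin sample would settle that. It would not undo the finding that hemocyanin gets inside.

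Finally, could the protein just be stuck to the surface? Flow cytometry alone can't tell us, and surface binding may contribute to some positive events. But we have confocal stacks placing puncta in the cytoplasm after three washes. Hemocytes are thick enough for optical sectioning to distinguish the interior from a surface rim, so binding alone is a poor explanation.

We can conclude that a subset of primary hemocytes internalizes labeled hemocyanin within two hours under these conditions, with about 30% of cells scoring positive, and that the FITC tag is very unlikely to be responsible. Identifying a receptor, the hemocyte type involved or the protein's later fate would take further experiments.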